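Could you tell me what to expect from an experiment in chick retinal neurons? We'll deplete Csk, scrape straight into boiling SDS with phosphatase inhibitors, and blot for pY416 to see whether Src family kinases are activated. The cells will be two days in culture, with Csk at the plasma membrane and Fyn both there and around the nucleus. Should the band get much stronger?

Losing phosphate during harvest is the usual fear, but your boiling buffer and inhibitors cover that. What catches my eye is that you're lifting a restraint in one location and reading out all locations together. Anything that doesn't react still contributes signal, making the reaction look slight. Behavioural researchers see this when hiding a demonstration prompts a few people to imitate even its mistakes, and the mean suggests that everyone's memory has slipped.

Your perinuclear Fyn could be the unmoved majority, so the band may strengthen very little, and you could dismiss real activation.

Mouse cortical neurons can behave this way: Csk knockdown raises pY416 near the membrane, yet hardly alters the lysate, probably because of that unaffected pool. I can only suspect it in chick retina. To find out, rock intact knockdown and control cells in 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench with glycine. Swap your SDS for 1% Triton, keeping the inhibitors, or the kinases won't co-purify with surface proteins. Run the streptavidin pull-down next to its input, and look for increased pull-down pY416 over a steady input.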